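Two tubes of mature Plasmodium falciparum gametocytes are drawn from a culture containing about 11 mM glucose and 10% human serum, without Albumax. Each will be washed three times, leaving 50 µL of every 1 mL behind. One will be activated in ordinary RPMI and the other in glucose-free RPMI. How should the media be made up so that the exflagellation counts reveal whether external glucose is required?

As a rough model, write count ≈ M × f(G) × h(s). Here M represents competent males, f is the response to glucose G, and h is the benefit of an unidentified serum component at serum fraction s. Dividing by a same-culture control with glucose and 10% serum cancels M.

Without added sugar, G ≈ s × 5,000 µM + 11,000 µM × 0.05³, assuming 5 mM glucose in serum. Carryover is only 1.4 µM. Since f is half-maximal near 100 µM and saturates near 300 µM, s = 0.1 saturates both tubes.

Setting s = 0 minimises G, but h then fluctuates between experiments, making even the glucose tube unreliable. We therefore need a small, nonzero s. At s = 0.001, G is about 6 µM, so f is effectively zero, while h can remain near one.

Thus, use 0.1% serum for both brief washing and activation, with or without 2 g/L glucose. The behaviour of h is known from only one strain, so verify it by titrating serum in both arms across at least three cultures.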